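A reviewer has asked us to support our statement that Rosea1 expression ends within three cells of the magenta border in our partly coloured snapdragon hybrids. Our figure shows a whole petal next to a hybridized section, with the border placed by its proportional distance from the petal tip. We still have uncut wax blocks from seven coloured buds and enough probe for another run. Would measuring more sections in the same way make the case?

More sections would leave the main weakness untouched. Petals curve and shrink unevenly, so proportional distance can misplace the border in the same direction every time. Use the remaining blocks to record pigment directly, **by imaging each section before you remove its wax**. Snapdragon anthocyanin can still be visible at that point. Your finished slides may lack it only because dewaxing and in situ processing removed it.

Start with one block. Section through the border, dry the mounted sections and examine them in brightfield without staining. Proceed if the magenta occupies the expected cell layer, spares the white region and recurs in adjoining sections. Fixative, bud age and solvent exposure may all affect this. If there is no crisp pattern, stay with fresh photographs, anchor them to identifiable veins and soften your statement.

For the full run, catalogue the location and orientation of every section. Capture a survey image and detailed border views containing anatomical features, keeping exposure and white balance unchanged. Have someone confirm that each border is legible on screen, since the next step is irreversible.

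Now dewax and hybridize by your normal protocol, with sense controls to exclude surviving pigment as a source of apparent signal. Reimage the catalogued fields after development.

Register the two images on veins and distinctive cell outlines, ignoring both borders. Ask one colleague to mark pigment and another to mark expression, then count the epidermal cells separating their marks for each bud. Report the registration error from additional landmarks that played no part in the fit, and describe smaller separations as unresolved.

Keep “within three cells” only if the counts and that error allow it, and if fresh tissue, such as hand sections, confirms the border's position relative to landmarks. Pigment retention in wax has been seen, but its completeness and spatial accuracy have not been quantified. State the bud stage too, because colour can remain after Rosea1 expression recedes.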